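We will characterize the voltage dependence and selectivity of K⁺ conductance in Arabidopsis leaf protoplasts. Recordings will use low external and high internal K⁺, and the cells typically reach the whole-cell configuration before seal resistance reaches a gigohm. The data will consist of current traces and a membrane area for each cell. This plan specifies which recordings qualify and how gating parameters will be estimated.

**Holding condition.** Eligible cells will be commanded to 0 mV before contact, during settling and for 20–30 seconds between sweeps. We accept open channels because the customary wait near E_K often ends in runaway inward current and a lost cell. Acquisition will begin once current has decreased and stabilized, typically by ten minutes, and small steps confirm usable input resistance and access.

**Estimation.** One-second commands spanning +120 to −160 mV at 20 mV intervals will each precede a 30 ms ramp from +70 to −70 mV. After verifying linearity, we will take slope per area as G and fit G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]) against junction-corrected voltage. This yields background, plateau, gating charge and midpoint. The background term replaces leak subtraction, which would discard channel current.

**Selectivity.** Ramp intersections will give the reversal potential, which should move positively in higher bath K⁺.

**Uncertainty.** Evidence for this hold is informal and confined to protamine-coated pipettes. Any more negative hold will require a pilot assessment of survival and drift.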